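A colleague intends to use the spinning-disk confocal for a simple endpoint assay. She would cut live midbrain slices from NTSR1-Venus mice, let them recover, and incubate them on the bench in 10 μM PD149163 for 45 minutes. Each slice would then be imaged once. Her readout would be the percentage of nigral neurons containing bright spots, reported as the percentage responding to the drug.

This design needs an image before dosing. These slices contain receptor puncta without any agonist, so she would score unresponsive cells as responders. She should dose on the stage and measure each slice's increase over its starting count, alongside undosed controls.

I would also try recovering slices in the antagonist SR48692 (1 μM) until imaging. Starting puncta will remain, and her agonist will still cause clear internalization. Since its advantage is unproven, she should compare it with normal recovery in slices from the same mice, keeping it only if it reliably boosts the response or lowers the baseline without slowing or reducing the response.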